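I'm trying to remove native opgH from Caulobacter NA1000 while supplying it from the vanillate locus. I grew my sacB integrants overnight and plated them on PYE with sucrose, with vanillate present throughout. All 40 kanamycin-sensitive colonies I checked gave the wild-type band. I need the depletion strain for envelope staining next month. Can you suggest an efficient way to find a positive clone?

The usual response is to pick a few hundred more colonies, but that assumes your plates hold deletants. With balanced arms you would expect about half to be positive, whereas this construction can yield essentially none on PYE. Established depletion strains grow well on induced PYE, which makes the medium easy to overlook.

Start again from the transformation, using M2G with 0.5 mM vanillate in every tube and plate. Nobody knows which stage is sensitive, so replacing only the sucrose plates may not be enough. Incubate at 30°C and budget three to five days for each plating.

Then test about 24 sucrose-resistant, kanamycin-sensitive colonies with primers outside the arms. If none is positive, the frequency is probably under 12%, and you should recheck the medium and the complementing copy before doing further PCR. Confirm any hits by spotting dilutions with and without vanillate.

I suspect that PYE's low osmolarity is responsible, though the support is only qualitative. Adding salt to PYE has not been validated, so try that only alongside M2G.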